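A volunteer watches someone pick an empty square in a reward game, and then picks that very square. Hiding the demonstration leads a minority to copy every move like this, though nobody knows why. The group's mean score disguises their sharp change of strategy as general forgetting.

In another task, a rubber hand is stroked beside a visible real one. Using a wrong-sided hand weakens the feeling of owning it, but apparently spares the feeling of being touched on both. Averaging the two ratings can conceal the drop.

Whether people or ratings are pooled, the steady ones water down those that change.

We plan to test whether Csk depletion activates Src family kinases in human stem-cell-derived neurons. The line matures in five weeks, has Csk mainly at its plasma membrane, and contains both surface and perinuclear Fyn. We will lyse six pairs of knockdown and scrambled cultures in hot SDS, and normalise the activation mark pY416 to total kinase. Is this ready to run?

One band will represent populations with unequal exposure to the regulator, so a strong response in one could be reported as a weak response in all.

- **Changing part:** copiers, ownership, and possibly surface kinase.
- **Steady part:** other players, touch, and possibly perinuclear kinase.
- **Mistaken verdict:** everyone forgets, sidedness is irrelevant, and Csk hardly matters.

In mouse cortical neurons, Csk knockdown can increase pY416 near the membrane with almost no change in whole lysate, probably for this reason. Normalising to total kinase doesn't separate the pools. Human neurons may differ, and a lysate can't be rescored like a questionnaire, so run a check first.

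Treat intact cells with 0.5 mg/mL sulfo-NHS-biotin for 30 minutes at 4°C, and quench with 50 mM glycine. Replace SDS with 1% Triton X-100, because the kinases are recovered only through their labelled partners. Blot the streptavidin pull-down beside its input, and report both pY416 signals and their ratio. A rise confined to the pull-down would support local activation.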